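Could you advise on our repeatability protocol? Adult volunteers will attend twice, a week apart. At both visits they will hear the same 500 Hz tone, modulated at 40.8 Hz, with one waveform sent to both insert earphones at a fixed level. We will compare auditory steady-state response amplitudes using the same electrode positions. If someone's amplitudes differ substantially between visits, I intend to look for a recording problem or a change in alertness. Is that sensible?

Yes. Matching envelopes can mislead when one condition adds periodic interaural phase switching: at 6.8 Hz, this raises the average measured 40.8 Hz response even in good recordings. Your volunteers hear an identical diotic tone twice, so the stimulus gives you no reason to expect a difference.

When a mismatch exceeds what residual noise allows, check electrode impedances, earphone seating, sound level and artifact rejection rates. Log alertness as well, since drowsiness reduces the 40 Hz response. Keep 40.8 Hz, and repeat any visit where you find a fault or a sleepy listener.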